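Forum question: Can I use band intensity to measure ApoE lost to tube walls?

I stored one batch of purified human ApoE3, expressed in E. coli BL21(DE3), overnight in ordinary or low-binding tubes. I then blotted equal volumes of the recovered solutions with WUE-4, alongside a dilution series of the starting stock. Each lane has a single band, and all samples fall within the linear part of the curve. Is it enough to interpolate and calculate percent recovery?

Best answer: Yes, ordinary densitometry is suitable here. WUE-4 comparisons become unreliable when samples differ in sialylation, because sialylated ApoE yields less signal. That can happen between medium and lysate from mammalian cells, or after drug treatment, and it calls for paired neuraminidase and mock digests. Your protein was made in standard BL21(DE3), which does not sialylate it. The enzyme would have nothing to remove, and your samples and standards should respond alike.

Subtract local background from each band, fit the standards from the same membrane and interpolate the amount in each lane. Convert that to a concentration using the volume loaded and any dilution. Provided the storage volume stayed constant, percent recovery is 100 × recovered concentration / starting concentration.

Use several independent tubes of each type, with matching fill volumes and handling, and report the mean and spread. A weaker band can be read as less ApoE recovered. To show that the missing protein is on the walls, rinse the emptied tubes, extract them with SDS sample buffer and blot the extracts.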